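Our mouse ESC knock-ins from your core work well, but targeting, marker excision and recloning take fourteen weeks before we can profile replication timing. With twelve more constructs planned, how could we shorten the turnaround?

I'd drop excision and recloning, either by going marker-free or by leaving in a marker unlikely to shift timing. Marker-free Cas9 knock-ins should get you to profiling in about six weeks.

1. Build all twelve donors up front, with 500 to 800 bp arms and the guide site destroyed by insertion. Test two or three guides per locus.
2. Deliver the donor with a Cas9/guide plasmid carrying puromycin resistance. From 24 hours, select for 48 hours at about 1 to 2 µg/ml, then plate sparsely.
3. Pick 48 to 96 colonies per construct at around day 10 and make duplicate plates.
4. Screen both junctions and the wild-type allele, then check copy number, since donor concatemers can pass junction PCR.
5. Expand two or three clones each. BrdU-label and ethanol-fix them while validation finishes, and sort only those that pass.

To keep your current targeting, or for large inserts that need selection, drive the marker with human PGK and leave it in. It rarely shifts timing, whereas mouse PGK and CAG can advance a late locus, so verify the species by sequence. Keep the transcript short, terminated and pointing away from long genes, since even human PGK can advance timing through a long transcript. Check that a cassette-only control leaves timing unchanged at each locus and that your inserts don't boost marker transcription. If either check fails, apply Cre to the selected pool and clone only once.

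If most constructs go into one locus, a recombinase-mediated cassette exchange line with counterselection is better. It takes two to three months to establish, then about a month per batch.

Run batches of four, two weeks apart, and include one previous construct to confirm that the faster route gives the same profile.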